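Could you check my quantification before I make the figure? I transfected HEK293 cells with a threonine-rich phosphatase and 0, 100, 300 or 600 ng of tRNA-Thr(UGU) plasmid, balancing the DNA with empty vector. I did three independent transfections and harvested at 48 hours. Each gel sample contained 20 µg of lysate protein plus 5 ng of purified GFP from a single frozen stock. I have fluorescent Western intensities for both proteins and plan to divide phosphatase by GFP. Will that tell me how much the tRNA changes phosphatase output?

Go ahead and divide by GFP. It is a suitable reference for these samples.

That ratio becomes misleading when the cells make the GFP from a co-transfected plasmid. Extra tRNA-Thr(UGU) can raise GFP production in HEK293 cells even when the gene is codon-optimized and nearly lacks the matching codon, so dividing by it hides part of the target's gain. Your GFP went in as finished protein after lysis, and the tRNA had no opportunity to affect its synthesis. Because you added a fixed amount per 20 µg of lysate, your ratio reports phosphatase per unit of total protein while correcting for gel loading.

1. Subtract the local background from each band, and confirm that both signals fall within the linear range of detection. Saturated bands would compress the response.
2. Divide the phosphatase signal T by the GFP signal G in each lane.
3. For each dose d, calculate fold change = [T(d)/G(d)] / [T(0)/G(0)]. Use the zero-dose sample from the same experiment, run on the same blot.
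4. Average the fold changes across your three independent transfections. A standard added after lysis cannot correct for plasmid delivery, so these repeats are what show you that variation. Measure plasmid uptake only if you have reason to suspect that it differs systematically with dose.
5. Plot the mean against the amount of tRNA plasmid, showing the individual values as well.

In the legend, state that purified GFP was added to equal amounts of lysate protein, so readers can see what the denominator represents. You can then report the curve as the change in phosphatase protein with tRNA dose, using the data you already have.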